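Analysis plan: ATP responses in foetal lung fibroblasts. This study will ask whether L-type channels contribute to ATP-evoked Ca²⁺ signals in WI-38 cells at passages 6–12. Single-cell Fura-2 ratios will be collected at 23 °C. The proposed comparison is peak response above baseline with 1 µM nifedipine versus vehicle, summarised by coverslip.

Under these conditions nifedipine itself elevates the ratio in essentially every WI-38 cell. A baseline taken after pretreatment would absorb that elevation and make the proposed comparison unreliable.

Qualification recordings will therefore comprise two untreated minutes, fresh light-protected nifedipine or matched vehicle for the full exposure and illumination, and a closing ATP challenge. A vehicle response will trigger correction of the solvent or exchange. A response confined to nifedipine will exclude that drug, with no mechanism inferred. It will be retained only if it is inactive alone and inhibits depolarisation-evoked entry.

Voltage-operated entry will be sought with approximately 50 mM KCl substituted for equimolar NaCl. If it is present, a structurally unrelated L-type blocker will be assessed alone, against KCl and against ATP. This sequence is a first choice whose performance in WI-38 remains to be shown. If entry is absent, work will move to TRPV4 and store-operated routes by Ca²⁺ removal and add-back.

We will report an L-type contribution only where a blocker leaves the resting ratio unchanged and reduces both evoked responses.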